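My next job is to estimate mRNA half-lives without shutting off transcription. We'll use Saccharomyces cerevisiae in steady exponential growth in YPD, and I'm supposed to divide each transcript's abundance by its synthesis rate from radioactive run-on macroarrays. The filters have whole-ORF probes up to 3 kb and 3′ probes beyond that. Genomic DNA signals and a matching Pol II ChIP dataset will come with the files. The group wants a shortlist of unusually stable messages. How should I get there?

My half-life estimate scales with abundance divided by synthesis rate, so whatever lowers the denominator makes a message look stable. In this kind of experiment, run-on signal drops with ORF length more steeply than Pol II ChIP, which drops only a little. The gap remains after normalization to genomic DNA. If I simply divide, that extra slope will push long transcripts up my shortlist, and I could mistake it for a rule about decay. Aligning the two probe classes at 3 kb would leave the decline within each untouched.

So I have to deal with the rates before calculating any half-life.

1. I'll normalize each run-on signal to genomic DNA on the same filter and average the replicates.
2. I'll take log2 of both run-on and ChIP and turn each into z-scores, saving the log2 run-on mean and standard deviation.
3. I'll sort genes into the whole-ORF class and the 3′ class.
4. In each class I'll fit two lowess curves against ORF length, one per assay, with a 20% span to start.
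5. At each gene's length, I'll work out the run-on curve minus the ChIP curve and take that amount off its run-on z-score.
6. I'll multiply the result by the saved standard deviation, add the saved mean, and raise 2 to that power.

I can't skip the last step, because dividing abundance by a z-score would be meaningless.

The new rates will share ChIP's length trend, including any bias it has, so I won't offer the match as validation. My write-up also needs to say that part of the removed slope could be real, if long genes have proportionally more arrested polymerases. That would make my rates for them too high and their half-lives too short.

I'll divide abundance by the corrected, unlogged rates and draw the shortlist from those relative half-lives.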